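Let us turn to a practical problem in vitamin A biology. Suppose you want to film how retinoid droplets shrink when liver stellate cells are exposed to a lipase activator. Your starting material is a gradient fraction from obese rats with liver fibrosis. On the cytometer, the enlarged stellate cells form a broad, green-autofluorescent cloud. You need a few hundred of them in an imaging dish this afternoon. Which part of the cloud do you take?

Many of you will point to the top of the side-scatter axis, because droplets scatter light. But we know from mouse cells that this region mostly delivers opaque objects, fluorescent from edge to edge, with no individual droplets to film. A purity check happily counts them as green. So remember to take the middle and set a ceiling.

To see that middle, switch side scatter to linear, since logarithms bunch the bands together, and plot it against log green. Use 561 nm scatter if you have it, which sidesteps droplet fluorescence excited by the blue laser. Keep single cells brighter than both healthy controls and the dim population. Now sort a sample from the middle and another from the top, and look at 100–200 cells apiece in phase contrast and fluorescence. Your ceiling lies where opaque cells become dominant. Do look, because this is untested in rats.

Even then, expect only around half to be intact. Sort two to three times your target, add for losses, and film the intact ones the same day.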